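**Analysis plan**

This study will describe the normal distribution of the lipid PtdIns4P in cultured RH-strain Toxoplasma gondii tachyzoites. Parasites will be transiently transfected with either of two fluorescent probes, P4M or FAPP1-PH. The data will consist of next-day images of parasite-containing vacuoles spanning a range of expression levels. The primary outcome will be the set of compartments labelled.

Localization will be read only at expression levels that leave the secretory protein GRA3 distributed as in probe-free parasites. In this system, either probe, when strongly expressed, often induces and labels an apical aggregate of small vesicles containing GRA3 and other dense granule cargo. Roughly half of expressing vacuoles develop one within a day, so pooling all images would make an artefact a leading finding.

For each probe, one dish will be immunostained for GRA3 24 hours after transfection. Approximately 50 vacuoles will be assessed in each of three categories: bright, dim and untransfected. Aggregates will be identified solely from GRA3, with 1–2% expected in the untransfected category. In the absence of a validated fluorescence cutoff, this comparison will set the eligible range. Normal growth will not count as validation. FAPP1-PH localization will come from living cells, since fixation introduces diffuse fluorescence.

Where aggregate frequency remains at the untransfected level, the probe will be retained and spots compared with the Golgi marker TgSORTLR. Where it increases with brightness, the spot will be reported as induced, and mapping will move to dim cells or the lower-affinity probe GOLPH3, with GRA3 scoring repeated.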